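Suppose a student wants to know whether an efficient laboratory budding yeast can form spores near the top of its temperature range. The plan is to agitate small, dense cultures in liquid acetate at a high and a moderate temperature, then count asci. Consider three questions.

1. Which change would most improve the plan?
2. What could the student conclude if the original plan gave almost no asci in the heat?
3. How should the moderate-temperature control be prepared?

1. Pregrow the cells in YPD and sporulate them on acetate plates for ten days, keeping the high temperature as planned.

2. The student could conclude only that sporulation is poor under that procedure. Close to their heat limit, efficient laboratory strains can barely sporulate in liquid even though most cells form asci on plates. Scarce asci would not show that meiosis is impossible.

3. It must match the hot sample, or temperature and procedure will change together. Give the control the same YPD pregrowth and ten days on plates.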